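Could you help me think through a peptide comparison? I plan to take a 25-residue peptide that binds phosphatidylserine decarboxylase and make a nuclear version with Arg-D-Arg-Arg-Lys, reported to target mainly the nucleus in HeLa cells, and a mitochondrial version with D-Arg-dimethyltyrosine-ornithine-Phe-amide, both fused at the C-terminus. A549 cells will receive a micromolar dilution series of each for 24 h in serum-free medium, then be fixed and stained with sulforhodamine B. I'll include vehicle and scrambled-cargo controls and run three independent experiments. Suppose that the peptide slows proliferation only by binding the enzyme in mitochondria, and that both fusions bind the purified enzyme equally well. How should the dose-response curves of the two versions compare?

Your comparison depends on how much of each fusion reaches the enzyme, so I would first ask whether four residues can control where the other 25 go. Each fusion is roughly 3.5 kDa, small enough to diffuse both ways through nuclear pores within minutes, against a 24 h exposure. Arg-D-Arg-Arg-Lys is also a strongly cationic uptake sequence, and cations are attracted to mitochondria, particularly when attached to hydrophobic cargo. A mainly nuclear signal in HeLa cells therefore does not establish mitochondrial exclusion for your fusion in A549. The enzyme's catalytic domain faces the intermembrane space, so the peptide need only cross the outer membrane.

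Next, consider the rough amounts. A 2 pL cell containing 1 µM peptide holds about a million molecules, against perhaps ten thousand to a hundred thousand enzyme molecules. The medium holds thousands of times more peptide, so nuclear binding is unlikely to drain the supply. Even a minority outside the nucleus could occupy much of the enzyme if affinity is submicromolar. Weaker binding would demand higher doses of both fusions. For the nuclear version to stay inactive, its local concentration would have to be perhaps ten to a hundred times lower, which is a lot to expect from these tags.

The readout also compresses differences. A549 cells will manage at most about one doubling without serum, so even complete arrest would lower staining by only about half, and probably less. Much deeper losses would suggest killing or detachment, which your scrambled controls will help interpret.

I would expect both versions to inhibit growth, with broadly similar curves and at most a modest potency advantage for the mitochondrial one. That result would be fully compatible with your mitochondrial mechanism. Before treating the nuclear version as a location control, measure where both complete fusions go in live A549 cells, and add a time-zero plate to establish the available growth window.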